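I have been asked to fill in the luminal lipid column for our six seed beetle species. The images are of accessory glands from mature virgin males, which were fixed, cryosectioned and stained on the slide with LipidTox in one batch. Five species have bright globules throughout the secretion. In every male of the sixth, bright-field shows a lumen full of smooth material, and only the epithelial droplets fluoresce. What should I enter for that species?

A dark lumen would worry me if the dye had needed to cross an intact gland wall, which can exclude it in one species while relatives stain well. These glands were sectioned before staining, though, so the dye lay directly on the secretion. The contents stayed on the slide, and the other species show that the structures survive this handling. I can read the images as they stand. I will enter five species as present and the sixth as absent, wording it as "no detectable neutral lipid structures."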